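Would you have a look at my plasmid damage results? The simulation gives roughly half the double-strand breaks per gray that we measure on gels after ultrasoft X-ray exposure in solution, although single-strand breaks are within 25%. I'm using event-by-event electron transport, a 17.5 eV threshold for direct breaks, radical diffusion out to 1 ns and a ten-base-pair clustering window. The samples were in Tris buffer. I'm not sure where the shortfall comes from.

My first suspect is the damage scoring, because double-strand breaks are much more sensitive to it than single-strand breaks. If your singles are 25% low, squaring that per-strand efficiency gives 0.56, nearly your whole shortfall. I'd check these in order:

1. Rescore the same tracks with thresholds of 12.5 and 15 eV, or the common linear probability ramp from 5 to 37.5 eV. Judge by the double-to-single ratio, and confirm that each photoelectron and its Auger electron share an origin and event.

2. Match the diffusion time to your Tris concentration. A 1 ns cutoff corresponds to roughly 0.7 M, whereas OH survives about 70 ns in 10 mM. For dilute buffer, model scavenging explicitly over several lifetimes, then recheck both yields.

3. The gels may include heat-labile sites converted to breaks. Split an irradiated sample, keeping one half cold throughout, and compare linear fractions.

4. Independent nicks can pair up at high doses, and supercoiled DNA can stain weakly. Fit the low-dose linear term, subtract the unirradiated control and calibrate the staining.

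The most useful single experiment is a Tris series from 10 mM to 1 M. A gap that closes at high concentration implicates radical chemistry, while one that persists points to direct scoring or sample handling.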